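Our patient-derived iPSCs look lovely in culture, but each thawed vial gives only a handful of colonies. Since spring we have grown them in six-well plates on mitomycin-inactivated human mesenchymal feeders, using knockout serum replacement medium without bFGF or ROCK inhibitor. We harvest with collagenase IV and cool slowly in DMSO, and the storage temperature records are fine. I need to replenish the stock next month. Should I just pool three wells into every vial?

Colonies per vial depend on how many potential founders go in as well as on how well each survives. A well makes few clumps but a great many single cells, which may explain why Accutase suspensions can outperform collagenase clumps on your feeders. Try changing the harvest before spending three wells per vial.

After a PBS wash, warm each well with 1 ml of Accutase at 37°C until the colonies loosen readily, starting with roughly nine minutes. Triturate gently to single cells, add about 4 ml of medium, strain, and count. Spin for five minutes at about 200 × g and freeze one well per vial as usual. Recover on new mesenchymal feeders, and don't add bFGF as a boost, because here it reduces colony formation.

This advice rests on little data, so freeze sister wells your old way and thaw both in triplicate. At about twelve days, average the undifferentiated, alkaline phosphatase-positive colonies and divide by the share of a harvested well seeded. Restock with the winner once its recovered cells pass karyotype and pluripotency checks.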